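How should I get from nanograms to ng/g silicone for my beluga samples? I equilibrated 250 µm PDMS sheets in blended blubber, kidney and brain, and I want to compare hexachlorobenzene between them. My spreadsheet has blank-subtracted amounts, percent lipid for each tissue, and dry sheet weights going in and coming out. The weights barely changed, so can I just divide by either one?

Those tiny changes matter. They mostly reflect absorbed lipid, which holds far more contaminant per gram than silicone. Row by row, calculate amount / (starting weight + K × weight gained), using your compound's lipid/PDMS partition coefficient for K, or roughly 23. Otherwise, a 1% gain makes you read about 23% high.

Don't average the gains or predict them from percent lipid. Twofold organ differences are plausible, and lean kidney typically adds double what fattier brain does. That ratio isn't firmly established, so trust your own sheets, checking balance noise against blanks.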